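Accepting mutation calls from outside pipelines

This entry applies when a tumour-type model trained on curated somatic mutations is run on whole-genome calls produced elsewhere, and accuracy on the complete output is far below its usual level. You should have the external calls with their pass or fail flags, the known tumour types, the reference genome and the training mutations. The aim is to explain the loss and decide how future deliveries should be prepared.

Search for one dominant artefact before concluding that the calls are generally noisy. Removing a single kind of false substitution can close around four-fifths of the gap to filtered accuracy, even with every other failed call retained. Assuming that all classes contribute a little can therefore underestimate the benefit severalfold.

1. Reserve some tumours for confirmation. Score the rest with unfiltered calls, giving accuracy U, and filtered calls, giving F. Fix the model and average any subsampled runs, so that only the input differs.

2. Build 96-class trinucleotide spectra for failed, passing and training calls, matched by tumour type, and rank classes by their excess among failures. Give this step the most care. A class inflated across unrelated cancers suggests a systematic error, which probably biases predictions consistently while scattered errors leave the true pattern recognisable.

3. Examine the wider context of the top classes, especially single-base runs such as guanine repeats. Three bases are too few to reveal a long repeat.

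4. Remove one candidate at a time and measure accuracy R. Select calls by flag or repeat context, because the class also contains real mutations. The share recovered is (R − U) / (F − U).

5. Repeat the best removal in the reserved tumours. Separately, remove the same number of failed calls from other classes, to distinguish a specific effect from simply having fewer errors. If no candidate dominates, try cumulative removal.

6. Require full quality filtering for routine predictions, since targeted recovery is partial and other model architectures can degrade too. Investigate any deficit remaining at F separately, as it may reflect callers or cohort biology.

Support for the four-fifths figure is limited, so record your own value from step 4. It may not hold for exomes, other platforms or errors spanning many classes, such as germline contamination.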